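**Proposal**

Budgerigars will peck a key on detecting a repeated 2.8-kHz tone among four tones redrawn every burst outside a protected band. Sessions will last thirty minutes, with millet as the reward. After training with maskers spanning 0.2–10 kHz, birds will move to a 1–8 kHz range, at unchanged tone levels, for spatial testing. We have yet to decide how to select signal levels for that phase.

**Review**

The transfer packs the same handful of random distractors into a smaller region around the target. Wherever detection relies on perceiving the target as a separate thing, this may cost much more than the added energy suggests, probably because similar neighbours are easily confused with it. If your birds depend on that separation, their training levels could become undetectable, and a perceptual difficulty would be mistaken for failed transfer of learning.

In humans, narrowing a sparse random masker to about three octaves can raise thresholds by roughly 20 dB, up to on-frequency values, even with the protected band intact. The evidence is limited, and for budgerigars this is only a suspicion. Please check it in a pilot. Measure each bird in quiet, then with tones of the same count, level and timing within a third of an octave of the signal. Begin narrow-range testing above that reference threshold, interleaving broadband blocks. If the effect carries over, narrow-range thresholds should approach the reference. Choose the final signal levels from those measurements, with a separate co-located baseline for each range.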